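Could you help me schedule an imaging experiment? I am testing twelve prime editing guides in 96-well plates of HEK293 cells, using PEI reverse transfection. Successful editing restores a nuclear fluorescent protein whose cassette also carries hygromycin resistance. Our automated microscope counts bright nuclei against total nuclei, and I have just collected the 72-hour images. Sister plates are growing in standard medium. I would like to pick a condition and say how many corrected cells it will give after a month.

Keep those sister plates going, because today's images probably overstate your lasting yield. Bright cells tend to lose share after 72 hours even when their edit is heritable and costs nothing. Most likely they absorbed the most transfection mixture and die or pause while others divide. The evidence is narrow, so establish the size of the effect on your plates.

1. Image every three days until the proportions stop changing. This matters most. Divide each late proportion by the early one to get retention, and rank guides using same-day images. For planning, a lag of d doublings converts a proportion p into p/[p + (1 − p)2^d]. Two doublings would take 40% to about 14%.

2. Separate fitness from delivery. Sort bright and dark cells from a larger transfection and let them recuperate. Plate bright cells 1:1 against dark cells, and also against the parental line. Image every third day for twelve days. Constant ratios here, with losses in the transfected wells, implicate delivery.

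3. Grow replicates with and without hygromycin to see whether reporter silencing is hiding corrected cells.

4. Run low-toxicity reagents beside PEI and choose on late yield. Expect some loss to remain.

5. If that is insufficient, put editor and guide on a piggyBac transposon, keeping a transient comparison because integration gives variable results. Replace the usual CMV promoter with CAG. An integrated CMV editor can do worse than transient delivery, possibly through silencing, although the penalty in an all-in-one vector is unknown. Join puromycin resistance to the editor through P2A and select continuously, allowing weeks for edits to accumulate. If editing is low after about a week, measure editor expression before redesigning guides.

6. Before cloning, remove the transposon from the whole pool, since some clones resist excision. Use excision-only transposase with thymidine kinase counterselection, and verify by quantitative PCR because unexcised cells can survive.

Repeat the time course whenever you change cell type or delivery method.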